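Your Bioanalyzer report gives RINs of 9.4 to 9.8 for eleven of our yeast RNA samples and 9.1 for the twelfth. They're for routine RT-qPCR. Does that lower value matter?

No, a RIN of 9.1 indicates excellent RNA, comfortably above the 7 to 8 usually wanted for RT-qPCR. A gap this small can come from ordinary variation in extraction or the chip run, so keep the twelfth sample and treat it exactly like the others. There is no need to extract it again or rerun it.

Go ahead with the same RNA input for all twelve, typically 500 ng to 1 µg per 20 µl reverse transcription, ideally in one batch with one master mix. RIN doesn't tell you whether genomic DNA is present, so include the usual DNase treatment and no-RT controls. These are especially useful in yeast, where many targets have no intron for primers to span.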